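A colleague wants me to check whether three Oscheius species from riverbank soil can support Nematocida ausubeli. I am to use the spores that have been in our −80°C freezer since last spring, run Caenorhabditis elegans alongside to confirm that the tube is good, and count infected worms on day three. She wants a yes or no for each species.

What stands out is that my only check on months-old spores is a very easy host. A month at −80°C can leave this parasite infecting essentially all C. elegans but no Oscheius tipulae, a marginal host of fresh spores. A "no" could therefore be wrong.

My safest choice is to purify spores that morning, plate equal doses within two hours, and add a known susceptible O. tipulae strain as a second control. I will report no infection detected only if both controls become infected and the test worms remain clear at 120 hours.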